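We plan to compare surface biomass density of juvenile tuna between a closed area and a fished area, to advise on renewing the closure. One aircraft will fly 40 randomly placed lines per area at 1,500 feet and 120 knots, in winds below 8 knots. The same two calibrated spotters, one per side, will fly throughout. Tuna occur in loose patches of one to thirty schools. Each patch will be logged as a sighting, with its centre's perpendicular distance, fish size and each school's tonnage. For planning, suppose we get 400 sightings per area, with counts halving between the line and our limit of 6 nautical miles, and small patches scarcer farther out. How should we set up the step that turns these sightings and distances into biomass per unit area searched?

The natural starting point is distance sampling with patch size as a detection covariate, dividing each patch's tonnage by its detection probability. Random lines protect us against real density trends with distance, and shared spotters and calm seas remove most observer and weather differences. The covariate handles missing small patches.

But that assumes we record a patch's size equally well at every distance. At five miles we might see only six of its ten schools, or merge neighbouring patches. Scarcer small patches far out could reflect merging as well as missing, and calibrating tonnage doesn't exclude either error. Our curve could fit nicely with both covariate and biomass wrong, and the bias needn't cancel if the closure holds larger patches.

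Can we afford to rely on nearby sightings? With a roughly linear decline, relative detection averages 0.75 over six miles and 0.92 over the first two. We would keep about 400 × (2 × 0.92)/(6 × 0.75) ≈ 164 patches per area. Counting error on the ratio rises from √(2/400) ≈ 7% to √(2/164) ≈ 11%, before clustering and variable tonnage add more. That seems a tolerable price, especially as the patches missed nearby should mostly be light ones.

So let's make a strip of two nautical miles each side our primary estimate. For each area, we sum juvenile tonnage in patches centred within it and divide by four miles times total line length, bootstrapping whole lines for the interval on the ratio. We should still log to six miles and plot tonnage per unit area by distance band in each area, checking that it is level across the strip and offsetting the strip if there is a blind zone beneath us.

We can expect slightly low surface densities, and be moderately confident of a fairer comparison than the full-width model would give.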